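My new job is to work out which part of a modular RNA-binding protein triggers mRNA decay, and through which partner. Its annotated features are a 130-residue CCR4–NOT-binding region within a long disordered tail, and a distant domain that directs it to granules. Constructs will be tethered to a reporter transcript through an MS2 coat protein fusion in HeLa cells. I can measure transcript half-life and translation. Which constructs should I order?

Most people would worry that mutants will lose their grip on RNA, but the tether supplies that independently.

What bothers me is how easy it would be to remove one large, well-known block and let its name explain the outcome. A protein missing that much can also lose the use of sequence that is still there, just beside the junction. How often this happens is unclear, and repeating the experiment would only repeat the mistake.

If the decay element lies elsewhere in this tail, next to the annotated region, I could see a stable reporter, normal protein levels and normal granules. I would then spend months on CCR4–NOT without having shown that it is involved.

My order will therefore include deletions of about 15 residues, running without gaps through the region and the tail on both sides, plus nested truncations from both ends, all tethered and in one isoform. If only a neighboring deletion stops decay, and a fragment with that neighbor works without the annotated region, I'll reassign the activity. An essential stretch inside the region would instead support the annotation.

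Even a short deletion pulls its two sides closer, so each hit gets a scrambled and an unrelated replacement of the original length. If these work, I'll call it a probable spacer. I'll decide that separately for decay and translational repression, and only then compare the map with partners' binding sites.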